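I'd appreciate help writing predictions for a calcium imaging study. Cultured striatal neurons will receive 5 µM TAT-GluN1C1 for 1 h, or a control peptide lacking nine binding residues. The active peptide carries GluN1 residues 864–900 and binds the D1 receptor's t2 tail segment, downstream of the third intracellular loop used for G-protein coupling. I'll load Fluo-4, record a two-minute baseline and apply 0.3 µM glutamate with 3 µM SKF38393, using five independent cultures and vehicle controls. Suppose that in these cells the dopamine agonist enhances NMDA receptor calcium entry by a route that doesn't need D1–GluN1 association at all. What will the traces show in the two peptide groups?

The important detail is where the peptide binds. Because it sits on D1 itself, it could conceivably weaken the receptor's own signalling and reduce the response even when the complex is irrelevant. That would require it to obstruct G-protein coupling, but t2 is in the tail, apart from the coupling loop. The peptide also contains none of the NMDA receptor's ligand-binding or pore regions, so there is little reason to expect it to disable either receptor.

Under your assumption, the two peptide groups should therefore look essentially the same. Both will show a steady two-minute baseline, followed by a rise in Fluo-4 fluorescence when glutamate and SKF38393 are added. That rise should exceed the small response that 0.3 µM glutamate would give alone, and should match the response in vehicle-pretreated cells. The active peptide may separate D1 from GluN1, but the enhancement will continue through its independent route.

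Write the prediction as comparable peak ΔF/F₀ and area under the curve across active peptide, control peptide and vehicle, with the five cultures as your replicates.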